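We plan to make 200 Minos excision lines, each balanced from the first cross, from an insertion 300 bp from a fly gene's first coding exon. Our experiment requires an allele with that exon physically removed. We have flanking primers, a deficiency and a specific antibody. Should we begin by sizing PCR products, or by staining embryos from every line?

Losing lethal alleles is the common fear, but your balancers will preserve them. Selecting by size does recall nucleosome mapping, where a fixed fragment window overlooks fragile particles that yield short pieces. A filter misleads in that way when some of the things you want cannot pass it. In a general Minos mutant screen this can happen, because a line may lack detectable protein while keeping its exons and a normal band.

You specifically need the exon gone, however. A line like that would be no use to you, and staining could not distinguish it from the deletion you want.

Begin with PCR. Use primers that bracket the insertion and the exon with generous room on both sides, and look for a product shorter than the balancer's. Sequence those products, and keep the lines whose breakpoints show that the exon has been removed.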